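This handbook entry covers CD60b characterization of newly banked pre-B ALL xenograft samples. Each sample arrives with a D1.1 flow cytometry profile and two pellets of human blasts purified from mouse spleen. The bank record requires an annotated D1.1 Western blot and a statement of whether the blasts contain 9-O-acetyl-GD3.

Expect many bands despite the antigen's lipid name. D1.1 also binds glycoproteins, and their O-acetylation can survive blotting. Look near 100 kDa (attributed to sialylated nucleolin) and 75 kDa, although these positions derive mainly from one line.

1. Lyse in 1% Triton X-100, pH 7.4. Compare strips probed with D1.1, anti-nucleolin and esterase-inactive hemagglutinin-esterase Fc, which locates 9-O-acetyl sialic acid.
2. Capture on Cancer antennarius lectin with 50 mM calcium chloride, eluting with 200 mM citrate. Blot every fraction, because many reactive proteins stay unbound.
3. Test sialylation by digesting the eluate with sialidase. Nucleolin should drop to about 75 kDa. Residual D1.1 binding there is ambiguous, since some sialic acids resist digestion.
4. Blot immunoprecipitated nucleolin with D1.1, because size cannot prove identity. Submit unknowns for mass spectrometry.
5. Compare active 9-O-acetylesterase, inactive enzyme and buffer. Read the Fc probe and D1.1 separately, since their requirements may differ.
6. Record the ganglioside only after thin-layer immuno-overlay of lipids prepared without alkali, because flow staining may include proteins.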